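A movement scientist might assume that using every trial gives the best estimate of how people correct their aim. Yet early trials reflect learning the task, and their large errors drag the estimate below its settled value. Whenever one number covers two processes, either can obscure the other.

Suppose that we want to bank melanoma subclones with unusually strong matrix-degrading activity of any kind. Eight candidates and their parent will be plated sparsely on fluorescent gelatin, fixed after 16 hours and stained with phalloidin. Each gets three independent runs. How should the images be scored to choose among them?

These images also record two processes, divided by place instead of time. Ordinary digestion beneath a clone, like the early trials, could dominate its score and conceal exceptional digestion farther away. We would discard a clone worth keeping.

Distant degradation probably comes from protease shed in vesicles, and can vary much more than local degradation. Therefore, seed equally, outline cells by their actin, and make two rankings: underlying spots per degrading cell, and outside spots per unit of cell-free area. Record the percentage of degrading cells too, and bank the leaders of both rankings. Before labelling any clone a strong secretor, track it beside the parent on the same gelatin, because faster cells may leave more footprints, and assay its conditioned medium for protease.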